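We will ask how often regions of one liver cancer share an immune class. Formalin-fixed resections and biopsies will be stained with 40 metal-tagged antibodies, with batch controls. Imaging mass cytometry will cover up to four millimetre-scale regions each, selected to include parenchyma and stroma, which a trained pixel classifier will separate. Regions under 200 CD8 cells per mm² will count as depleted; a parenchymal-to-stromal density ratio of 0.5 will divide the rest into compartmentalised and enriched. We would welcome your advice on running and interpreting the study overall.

A CD8 cell in this tissue loses its blood supply, waits through transfer and is then immobilised as formalin penetrates. The wait is longer inside a resection than in a biopsy, so could the measured state have drifted? Labile phosphoproteins may change, but a cooling, oxygen-starved T cell soon stops crawling, and CD8 is a robust antigen. Changing class would require wholesale relocation or loss of staining, which is unlikely with routine fixation.

A second concern is that a sliver of stroma or parenchyma could give an unstable ratio and mimic heterogeneity. However, regions are chosen to contain both, and the ratio applies only at 200 or more cells per mm². Even at that minimum, a 1 mm² region with 20% stroma and a true ratio of 0.5 holds about 67 stromal and 133 parenchymal cells. Counting error in the ratio is then roughly 15%. That could flip a borderline region, but would hardly turn 0.2 or 1.0 into the other class.

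The study can therefore proceed as designed. Classifier masks should be checked against histology, and compartment areas and counts reported with each ratio. Agreement should be calculated among tumours with at least two regions, stating the number sampled and comparing it with the agreement expected from overall class frequencies. Resections and biopsies are best shown separately, since neighbouring biopsy regions sample less of the tumour. Disagreements well clear of the cutoffs can be read as real spatial variation, and those close to them as borderline.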